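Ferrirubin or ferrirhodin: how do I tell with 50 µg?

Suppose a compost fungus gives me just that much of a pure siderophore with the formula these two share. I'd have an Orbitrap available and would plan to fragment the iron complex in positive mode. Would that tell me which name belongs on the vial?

Probably not, as the complexes seem to fragment alike. Remove iron from a portion with 8-hydroxyquinoline, then fragment [M+H]⁺ at high resolution alongside both iron-free standards, using identical settings. Desferrirubin (trans) strongly loses hydroxyornithine, 130.074 Da, which you must distinguish from acyl plus water, 130.063 Da. Desferrirhodin (cis) gives mainly successive 112.052 Da acyl losses and little hydroxyornithine loss. The evidence comes from one instrument and doesn't cover mixed chains. If your standards clearly differ and one matches, label the vial provisionally. Otherwise, purify more for NMR.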